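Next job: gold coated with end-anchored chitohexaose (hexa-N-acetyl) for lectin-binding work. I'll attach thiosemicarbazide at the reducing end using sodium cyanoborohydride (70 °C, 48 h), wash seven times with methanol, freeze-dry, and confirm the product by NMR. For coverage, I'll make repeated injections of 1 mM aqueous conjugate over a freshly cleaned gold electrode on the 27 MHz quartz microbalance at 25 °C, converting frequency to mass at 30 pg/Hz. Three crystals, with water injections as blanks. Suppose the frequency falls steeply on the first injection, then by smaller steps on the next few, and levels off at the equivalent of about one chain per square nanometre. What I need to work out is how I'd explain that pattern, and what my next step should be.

A steep fall followed by shrinking steps is what I'd expect from a finite surface filling up. The first injection meets bare gold, while later ones find fewer sites and have to get past chains already there. The water blanks account for injection disturbances, and the three crystals show how reproducible the plateau is.

The conjugate is about 1,300 g/mol, so one chain per square nanometre corresponds to roughly 220 ng/cm², or a few hundred hertz on this instrument. That is well above the noise.

Could I be counting sugar that has stuck without its sulfur anchor? To change the interpretation, it would have to make up a substantial part of the layer. A short, neutral, hydrated oligosaccharide binds gold weakly compared with a thiocarbonyl sulfur, and the conjugate carries that sulfur, so anchored chains should displace any that are merely resting there. Size points the same way. A flat chain occupies roughly 3 nm by 0.8 nm, allowing only about 0.4 chains per square nanometre even with perfect packing. Loose chains piling on top would tend to keep adding mass with further injections. Nonspecific sticking is therefore an unlikely explanation for this plateau, and it doesn't justify a separate study.

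I'll quote the density as nominal, since a microbalance in liquid also senses water coupled to the film. The value is physically reasonable for chains attached at one end and extending into solution.

My reading is that the conjugate chemisorbs through sulfur and saturates as an end-anchored monolayer, nominally about one chain per square nanometre. The next step is to rinse, establish a stable baseline in binding buffer, and titrate wheat germ agglutinin, using a lectin that doesn't recognise chitin oligomers, such as peanut agglutinin, as the specificity control.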